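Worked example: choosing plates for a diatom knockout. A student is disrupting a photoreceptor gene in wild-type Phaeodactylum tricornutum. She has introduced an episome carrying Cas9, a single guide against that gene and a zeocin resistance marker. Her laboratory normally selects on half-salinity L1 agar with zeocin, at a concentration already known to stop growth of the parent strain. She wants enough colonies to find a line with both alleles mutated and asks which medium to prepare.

She should prepare the usual zeocin agar. A special supplement is called for when Phaeodactylum cells newly disrupted in APT, the adenine phosphoribosyltransferase gene, are selected on 10 µM 2-fluoroadenine. In that setting, 5 µg/ml adenine appreciably increases the number of knockouts recovered, and selection still holds.

Here the only guide targets a photoreceptor, and the selective agent is zeocin. The desired cells keep their APT and never encounter 2-fluoroadenine. There is no reason to expect adenine to help them, and at that concentration it can inhibit cells with a working copy of the enzyme.

The student therefore follows her standard recovery and plating routine. She spreads untransformed cells on zeocin to confirm that the antibiotic works, and on nonselective agar to confirm that the culture is viable. Once colonies appear, she restreaks them and examines both photoreceptor alleles. Zeocin resistance demonstrates only that the marker is present, and a primary colony may contain a mixture of genotypes, so she subclones where necessary before calling any line a knockout.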